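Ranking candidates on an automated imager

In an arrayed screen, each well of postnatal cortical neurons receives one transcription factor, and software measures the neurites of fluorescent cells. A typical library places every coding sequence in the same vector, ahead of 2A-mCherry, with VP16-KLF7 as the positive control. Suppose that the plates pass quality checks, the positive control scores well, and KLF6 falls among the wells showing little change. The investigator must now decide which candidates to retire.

KLF6 should stay on the list until it has been tested without a tag. Placing it ahead of 2A-mCherry can leave less than half of its growth effect, enough to push it below a hit threshold. The positive control shows that the imager detects growth, but VP16-KLF7's tolerance of the vector need not extend even to a close relative. Neither bright cells nor a western band of the expected size proves full activity.

Build a follow-up plate using CMV-driven wildtype KLF6 with its stop codon restored. Give each well four parts of this plasmid to one part of a separate EGFP plasmid. Control wells receive the same amounts with EBFP replacing KLF6. Stain some wells to confirm that green cells overexpress KLF6. Use neurons from about postnatal day 7, and after two to three days have the software trace βIII-tubulin in at least 200 green neurons per condition. Compare culture means across at least three litters.

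Many proteins tolerate 2A, and the KLF6 penalty is unexplained and thinly documented. The way to learn whether another negative candidate is affected is to retest it untagged as well.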